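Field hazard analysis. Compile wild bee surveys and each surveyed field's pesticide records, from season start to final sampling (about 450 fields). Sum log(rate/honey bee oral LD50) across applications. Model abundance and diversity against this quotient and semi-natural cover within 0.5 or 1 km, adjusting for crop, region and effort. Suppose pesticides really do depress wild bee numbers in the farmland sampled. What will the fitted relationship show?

I first wonder how well one field's records represent what its bees encounter, given that they also forage next door. Unrecorded exposure will add scatter and may weaken the slope. To erase it, though, the surveyed field would have to contribute almost nothing to exposure and say almost nothing about neighbouring sprays. That seems unlikely. Many wild bees forage within a few hundred metres of their nests, those surveyed are present in this field, and nearby farms often spray similarly. Reversing the slope would require lightly treated fields to have systematically more hazardous surroundings, which nothing here suggests.

Then I consider the quotient. Honey bee oral LD50s are imperfect for wild species, but potency spans several orders of magnitude among compounds, so the broad ranking should carry over. Summing logs gives considerable weight to application count and depends on units. With grams per hectare over micrograms per bee, most terms are positive, and more frequent, more toxic spraying scores higher. I'd confirm that scaling and treat it as a rough hazard index. Ending the records at final sampling sensibly excludes sprays that came after the surveys.

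Given a real pesticide effect, about 450 fields and adjustment for crop, region, effort and habitat, I expect a negative fitted relationship, with fewer wild bees as the quotient rises at either habitat radius. Diversity will probably decline too, though less certainly, since losing individuals need not remove species. The slope should capture the direction of the harm, while possibly understating the effect of total landscape exposure.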